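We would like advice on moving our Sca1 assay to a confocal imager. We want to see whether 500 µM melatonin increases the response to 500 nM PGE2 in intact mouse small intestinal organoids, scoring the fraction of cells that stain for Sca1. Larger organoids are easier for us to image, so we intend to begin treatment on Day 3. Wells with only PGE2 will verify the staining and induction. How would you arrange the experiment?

Those images would suggest that melatonin is no enhancer, when it actually is one. It increases PGE2 induction after pretreatment on Day 1, and that effect is absent on Day 3. Your verification wells would still stain, because PGE2 does not need young cultures to work. Changing the instrument leaves this biology as it is.

Start melatonin on Day 1, then apply PGE2, and adapt your imaging to the smaller organoids. Prepare vehicle, melatonin-only, PGE2-only and combination wells from one passage and fix them together. Do not borrow controls from older plates, as their weaker PGE2 response would exaggerate the benefit.

Score Sca1+ cells as a share of all cells, since melatonin reversibly slows growth and budding. Avoid choosing a later start from YAP staining. The idea that melatonin merely maintains early YAP activity is unproven, and the stain may not tell you which cultures will respond.

Express each treatment as its increase above vehicle, and conclude that melatonin enhances induction if the combination exceeds the total of the two single treatments.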